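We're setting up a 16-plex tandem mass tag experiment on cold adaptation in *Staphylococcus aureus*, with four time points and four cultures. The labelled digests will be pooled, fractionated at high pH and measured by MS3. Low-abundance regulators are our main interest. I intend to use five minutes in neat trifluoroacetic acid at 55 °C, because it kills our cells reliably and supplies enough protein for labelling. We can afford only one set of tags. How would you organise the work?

A bacterial extract can be sterile and rich in protein yet yield few identifiable peptides. For *S. aureus*, your acid step may give about a third of the single-run identifications available from bead-beating. Fractionation cannot recover what never entered the digest, and channels prepared alike can agree beautifully while sharing the same gaps.

Plan on mechanical lysis. Resuspend about 2 OD units per sample in 500 µL of 2% SDS and hold at 95 °C for 10 minutes. Add 0.1 mm silica beads and run three 45-second rounds at 6.5 m/s with 90-second breaks. Clear for 5 minutes at 10,000 × g, remove SDS on SP3 magnetic beads, and digest in an amine-free buffer. Establish inactivation afresh for this procedure.

Before spending the tags, run an unlabelled pilot, because the acid penalty rests on limited evidence and may differ in chilled cultures. Make three preparations per method from one flask. Measure them individually with matched loads and settings, without match-between-runs. Return to acid only if fully cleaved peptides, coverage and precision hold up.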